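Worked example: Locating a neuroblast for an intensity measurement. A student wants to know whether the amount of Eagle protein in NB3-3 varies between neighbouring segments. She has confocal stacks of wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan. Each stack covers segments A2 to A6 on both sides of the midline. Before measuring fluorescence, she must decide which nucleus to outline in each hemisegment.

NB3-3 is usually identified as the Eagle-positive neuroblast in row three, column three, a rule that fails in the thorax. There a fifth Eagle-positive cell, the Msh-positive proposed NB3-4, takes that position, and NB3-3 is its Msh-negative lateral neighbour.

These stacks, however, contain only wild-type A2 to A6, where the classical four cells, including the NB6-4 glioblast, are the complete set. The student can use position without further staining. She sets aside the two Engrailed-positive cells, recognises the anterolateral remaining cell as NB2-4, and outlines the other as NB3-3.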